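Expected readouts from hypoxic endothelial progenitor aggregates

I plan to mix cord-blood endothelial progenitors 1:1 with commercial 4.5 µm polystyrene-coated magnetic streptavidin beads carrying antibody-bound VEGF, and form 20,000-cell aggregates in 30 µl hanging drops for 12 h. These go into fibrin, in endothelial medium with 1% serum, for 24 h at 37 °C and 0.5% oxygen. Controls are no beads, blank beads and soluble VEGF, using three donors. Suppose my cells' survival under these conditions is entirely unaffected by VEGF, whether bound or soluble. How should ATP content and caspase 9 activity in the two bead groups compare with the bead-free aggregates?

Let's start with what we measure. ATP reflects the number and energy state of living cells, while caspase 9 activity reflects mitochondrial apoptosis. If VEGF does nothing for survival, could the beads move either signal themselves?

We might worry about iron poisoning the cells. However, it is present as poorly soluble oxide sealed under polymer, in near-neutral medium, for only 36 hours. Toxicity would require substantial dissolution, whereas we expect traces, even from beads that get engulfed.

Could the beads loosen the aggregate or hide the signal? Each occupies about 50 femtolitres, against roughly one to two picolitres per cell, so we add only a few percent to the volume. That should barely alter packing or oxygen diffusion. If our assays are luminescent, brown beads can absorb light, but a microgram or two per aggregate should dim a well very little. VEGF-driven proliferation could raise ATP independently of survival, but this short period in low serum and severe hypoxia leaves little room for it.

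We should therefore expect both VEGF beads and blank beads to give about the same ATP content and caspase 9 activity as bead-free aggregates. All groups should show similar hypoxic stress, as should the soluble VEGF control.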